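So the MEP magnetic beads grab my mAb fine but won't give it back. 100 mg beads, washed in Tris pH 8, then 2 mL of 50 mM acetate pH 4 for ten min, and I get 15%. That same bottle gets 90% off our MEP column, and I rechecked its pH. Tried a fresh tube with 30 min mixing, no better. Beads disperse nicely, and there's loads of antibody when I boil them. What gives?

My bet is that 50 mM acetate is too weak for beads at 50 mg/mL. MEP releases antibody when its pyridine (pKa about 4.8) becomes protonated, so the ligand itself consumes acid, as does leftover Tris. A column keeps receiving fresh buffer, but your tube gets only 100 µmol of acetate, and a drift to 4.5 or 5 can leave most of the antibody bound. A small volume also leaves more bound at equilibrium. Longer mixing wouldn't help either problem.

Try two 5 mL portions of 0.5 M acetate, pH 4, for ten minutes each (0.08 M sodium acetate plus 0.42 M acetic acid, then adjust the pH). It holds the pH better, and the extra salt may loosen binding. Neutralise each promptly with 1 M Tris, working out the amount on buffer alone.

This doesn't hold for every bead and antibody, and stronger acetate can release more contaminants. Compare 0.05, 0.2 and 0.5 M on aliquots at 20 mg/mL first, by A280 and gel, and keep the weakest that gives enough antibody.

Measure the pH of the supernatant before you neutralise it. If it has risen, rinse away the Tris with unbuffered saline next time, since water can strip some antibodies.

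If strong acetate fails and the supernatant really is at pH 4, these beads probably hold your mAb more tightly than the column does, through a different ligand density or a stickier matrix. Only then step down to pH 3.5 and 3.0 with citrate, since lowering the pH of a dilute buffer may do little, and try adding 0.5 M arginine if needed. Should that aggregate the antibody, I'd stay with the column.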